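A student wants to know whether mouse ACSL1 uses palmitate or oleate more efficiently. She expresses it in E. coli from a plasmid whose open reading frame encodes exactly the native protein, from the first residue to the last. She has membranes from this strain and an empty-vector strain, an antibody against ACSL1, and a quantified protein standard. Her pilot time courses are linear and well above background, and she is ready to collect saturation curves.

**1. Does she need a different construct before continuing?**

No. Redesign is warranted when an ACSL carries a C-terminal tag, which probably obstructs the domain closure needed for catalysis. Human ACSL6 tagged there can be roughly ten times less active per enzyme than with an N-terminal tag, yet still give convincing curves. Her reading frame adds nothing to either end and retains the N-terminal segment. She already has the untagged reference and should proceed.

**2. How should she obtain and compare the kinetic constants?**

She should first quantify ACSL1 by immunoblot against her standard, counting both the monomer near 70 kDa and any dimer near 140 kDa. Next, she should set Triton X-100 near 0.1 mM and titrate ATP within 1–20 mM, because too much of either can inhibit. She then varies each fatty acid, assays both membrane preparations under identical conditions, and stops the reactions before 20% of the substrate is consumed.

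At each concentration, specific activity is (sample rate − empty-vector rate) / ACSL1 amount. Fitting v = Vmax[S] / (Km + [S]) gives the constants for each fatty acid. The substrate with the higher Vmax/Km is used more efficiently under these conditions, provided that the difference exceeds the uncertainty.

**3. Should she adjust her results if a published Vmax is much lower?**

She should report her values as measured, along with the assay conditions. She can check whether the published enzyme had a C-terminal tag, since its kinetics could not then be assumed native. That would be only a possible explanation, because the evidence is limited and findings vary between laboratories. Anyone needing to settle it could express that construct separately and assay it beside hers. Her own substrate comparison does not depend on the answer.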